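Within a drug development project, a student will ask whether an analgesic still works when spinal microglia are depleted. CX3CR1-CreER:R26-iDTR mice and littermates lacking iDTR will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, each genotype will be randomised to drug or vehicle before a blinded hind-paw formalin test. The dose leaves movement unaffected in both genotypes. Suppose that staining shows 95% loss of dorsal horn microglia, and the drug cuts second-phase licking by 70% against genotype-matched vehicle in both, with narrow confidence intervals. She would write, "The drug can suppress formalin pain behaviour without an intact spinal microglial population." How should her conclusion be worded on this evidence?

The claim is that suppression can occur when the microglial population is not intact. It therefore requires substantial depletion at testing and a real drug effect in the depleted animals, and each manipulation can be checked against those requirements.

Diphtheria toxin does more than remove cells. Killing microglia can provoke cytokine release and astrocyte activation, so the cord one day later cannot be treated as normal tissue minus one cell type. This could change formalin responses, or even the route by which the drug acts. However, the depleted vehicle group shares that state, and the drug still reduces licking by 70% against it. The sentence claims neither an otherwise normal cord nor an identical mechanism.

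Tamoxifen, toxin exposure and the CreER allele, including any loss of a Cx3cr1 copy, are shared by both genotypes and cannot explain a randomised drug effect within either. The three-week interval allows short-lived circulating cells to be replaced, although some long-lived peripheral macrophages may remain susceptible. Their loss would complicate assigning a vanished drug effect to microglia, but here the effect persists. Motor suppression by the drug could imitate analgesia, but movement is unaffected in both genotypes, and scoring is blind.

The surviving 5% of microglia could conceivably contribute, which would undermine a claim that the drug acts entirely independently of them. A population reduced by 95% is nevertheless clearly not intact, and testing one day after the last dose leaves little time for repopulation. Narrow confidence intervals also make this a positive demonstration of efficacy, without reliance on a nonsignificant difference between genotypes.

The conclusion should stand as written: "The drug can suppress formalin pain behaviour without an intact spinal microglial population." The stated results support that wording with high confidence.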